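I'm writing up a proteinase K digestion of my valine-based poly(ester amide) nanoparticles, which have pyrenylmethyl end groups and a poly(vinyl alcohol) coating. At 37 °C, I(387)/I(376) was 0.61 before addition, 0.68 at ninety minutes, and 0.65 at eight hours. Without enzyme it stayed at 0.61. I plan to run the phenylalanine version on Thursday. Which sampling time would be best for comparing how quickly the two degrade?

No single time will do, because 0.65 can occur both early and late. Your water-like starting value is normal, and the climb indicates degradation. The subsequent dip may reflect fragment aggregation and does not mean recovery.

Run both polymers at 37 °C, scanning every few minutes at first and then regularly until the ratio settles, overnight if necessary. Plot each ratio minus its intact baseline and compare the times of the maxima. Earlier means faster. Your three points cannot locate that maximum, and reaching it does not mean digestion is complete, so follow light-scattering counts alongside.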